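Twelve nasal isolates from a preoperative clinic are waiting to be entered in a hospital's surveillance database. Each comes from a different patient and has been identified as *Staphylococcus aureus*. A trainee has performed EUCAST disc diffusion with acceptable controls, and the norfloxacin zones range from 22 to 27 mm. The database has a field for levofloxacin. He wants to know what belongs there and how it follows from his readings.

The answer can be built up from what happens on the plate.

1. Norfloxacin diffuses out of the disc, so its concentration falls with distance. A less susceptible organism grows closer to the disc and leaves a smaller zone.

2. Norfloxacin and levofloxacin both act on DNA gyrase and topoisomerase IV. Mutations in gyrA and parC that confer levofloxacin resistance therefore shrink the norfloxacin zone too, which lets one drug screen for the other.

3. Call the species' usual diameter U and the loss caused by resistance L. A resistant isolate gives a zone of about U − L.

4. The screen flags zones below 17 mm. It therefore detects resistance only when U − L < 17, that is, when L > U − 17. The wider the usual zone, the greater the loss that can go unnoticed.

5. In *Staphylococcus pettenkoferi*, U is about 36 mm, so the loss must exceed 19 mm. A resistant isolate that loses 12 mm still passes at 24 mm. For that species, a passing zone far below the usual size calls for a levofloxacin minimum inhibitory concentration before reporting.

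6. Now check which species is on the bench. All twelve isolates are *S. aureus*, whose normal zones lie much nearer the cutoff and for which the screen is well validated. Readings of 22–27 mm are ordinary here, and the wide margin that hides resistance in step 5 is absent.

7. Apply the standard rule. Every zone is at least 17 mm and the controls are acceptable, so all twelve screens are negative.

The trainee should enter levofloxacin as "susceptible, increased exposure" (I) for each isolate, noting that it was inferred from norfloxacin. No additional testing is needed.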